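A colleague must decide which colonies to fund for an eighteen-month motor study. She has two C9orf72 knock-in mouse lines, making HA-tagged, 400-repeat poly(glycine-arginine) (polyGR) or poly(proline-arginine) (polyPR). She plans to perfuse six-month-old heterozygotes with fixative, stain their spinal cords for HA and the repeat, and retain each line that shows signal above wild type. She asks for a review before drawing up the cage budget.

The budget depends on a correct expression call, and this rule could close the polyPR colony by mistake. Anti-HA staining is sound for polyGR. PolyPR in this design can escape both tag and repeat antibodies at six months, even though it is made and about a fifth of lumbar motor neurons are gone by twelve months. The evidence comes from one heterozygous line, but that line closely matches hers. Low abundance, diffuse distribution and poor recognition of the native protein are possible explanations, none confirmed.

The essential change is to drop whole-body fixation and keep unfixed tissue for a lysate test.

She should divide each cord, fixing one piece and homogenizing the other in RIPA buffer with 2% SDS and inhibitors. After sonication and a room-temperature spin at 13,000g for 20 minutes, the supernatant goes into a Meso Scale Discovery sandwich immunoassay. The anti-PR antibody PR32B3, at 2 µg/ml, serves for capture and detection. Wild-type extract supplies the background and polyGR extract checks specificity. The assay is known to detect polyPR at three months. It has not been proved better than staining at the same age, and her paired samples will show how the two compare in her mice.

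The fixed pieces should receive anti-HA 3F10 and PR32B3 at 1:100 each, alongside wild-type sections, polyGR sections and preferably tissue containing polyPR aggregates. A failed positive control means that stain needs repair first. She should not count on antigen retrieval or amplification to rescue the polyPR signal, as their benefit is unestablished.

Two negative results should prompt checks of transcript, repeat integrity and assay sensitivity before any cages are closed. Specific staining would confirm expression where it appears. A positive lysate alone also meets her requirement, and in that case she should list polyPR as expressed with unknown localization and fund the colony.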